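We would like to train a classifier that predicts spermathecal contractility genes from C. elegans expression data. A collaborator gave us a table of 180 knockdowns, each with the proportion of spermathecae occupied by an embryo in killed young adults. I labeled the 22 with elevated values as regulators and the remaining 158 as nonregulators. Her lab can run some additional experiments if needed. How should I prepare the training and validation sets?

Tables like yours come from worms that crawl freely until they are killed. Each value reflects spermathecal function plus any help that body movement gives in expelling embryos. This may be why a knockdown can score normally yet fail most transits in immobilized animals. Your 158 could thus contain regulators, and validation would penalize the model for finding them.

Relabel them as unknown, keep the 22 as provisional positives, and ask your collaborator to establish real negatives. She should prioritize paralogs and partners of positives, along with your intended validation genes.

For each, she should immobilize young adults using 5% agarose and 0.05 µm polystyrene beads, then image an early ovulation once per second through exit or 30 minutes. Ten animals give roughly a 97% chance of seeing a failure if 30% of transits fail. Matched controls must almost always finish.

Assign a negative label only when failure counts and transit timings are also normal. Partial knockdown will still leave some noise. Flag imaging-only positives as defective under immobilization, since they might reflect mounting sensitivity. The evidence is too slight to supply a mislabeling rate, so estimate yours by filming a random subset of unknowns.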